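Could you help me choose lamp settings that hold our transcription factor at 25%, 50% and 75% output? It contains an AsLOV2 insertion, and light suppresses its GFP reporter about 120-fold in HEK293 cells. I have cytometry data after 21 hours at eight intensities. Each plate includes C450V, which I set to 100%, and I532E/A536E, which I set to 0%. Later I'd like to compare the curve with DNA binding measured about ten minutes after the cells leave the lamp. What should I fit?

Replace your endpoints before fitting anything. With exposures this long, both mutants can still switch roughly twentyfold in the parent's direction, and both can have reduced dark activity. Your scale could therefore move with intensity and give you the wrong settings.

1. Make Q513L, in full-length phototropin numbering, as your dark reference. It disrupts the relay from flavin to Jα helix. C450V only prevents the adduct, possibly leaving signaling through photoreduction, and C450A blocks that same step. I532E/A536E only partly imitates the lit state.

2. Run Q513L, the parent and the factor lacking AsLOV2 for 21 hours in darkness and at your eight intensities. Include plain cells. If you keep the old mutants, allow for tenfold or larger responses and retain the parent's full detection range.

3. Using plain-cell autofluorescence as background, calculate (dark − background)/(light − background) for every construct.

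4. Accept Q513L only if its ratio stays near one and its absolute GFP resembles the dark parent's. An inactive protein would pass the ratio test alone. Results from different labs are mixed, and Q513L may not lock your fusion, so this check matters.

5. If a mutant responds while the insertion-free factor stays flat, suspect residual switching rather than phototoxicity.

6. Set the parent's dark output to 100% and its output under saturating light to 0%, using intensities at which the validated controls remain flat. Calculate percent output as 100 × (sample − lit parent)/(dark parent − lit parent), fit this against intensity, and interpolate your three settings.

7. For the binding assay's lit reference, use pre-illuminated V416L, which takes over an hour to recover. First confirm that it reaches lit-state output in cells.

Keep GFP as the test of your controls, because an affinity change of only about twofold can accompany an expression change above a hundredfold.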